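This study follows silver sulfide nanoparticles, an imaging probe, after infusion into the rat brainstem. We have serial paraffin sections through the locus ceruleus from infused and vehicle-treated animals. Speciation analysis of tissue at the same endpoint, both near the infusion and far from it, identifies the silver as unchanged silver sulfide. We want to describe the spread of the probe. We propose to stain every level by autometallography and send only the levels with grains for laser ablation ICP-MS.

The silver in these brains is present as a sulfide, which is exactly the kind of deposit that autometallography develops. Selecting by stain fails when tissue may hold metal in forms that cannot be developed, such as organic compounds, because ablation detects those too. That is a real concern in human autopsy tissue with unknown lifetime exposures, where negative cases must also be mapped. Here the form is established, and the stain detects it at far lower levels than ablation does. An unstained level should give a blank map, so the proposed selection will go ahead.

1. Every staining run will include a known positive section and a vehicle-treated section. A counterstain-only section will help distinguish pigment from grains. Runs with failed controls will be repeated.

2. A reader unaware of treatment will examine each level, note where grains occur and record the percentage of neurons with at least ten grains.

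3. For each level with grains, an adjacent 7 µm section will be mapped for silver-107 with a 50 µm spot, adding phosphorus to show cellularity. This section will be left undeveloped, since the developer itself deposits silver.

4. We will locate the nucleus on the stained section and compare it with the same side of the map. Thresholds will come from blanks and surrounding tissue. Signal must follow the anatomy, and signal confined to cut edges will be excluded. Doubtful silver will be checked against silver-109 and processing blanks.

5. Spread will be reported as the distance from the infusion site to the farthest level with staining above that of the vehicle controls. Stained levels with blank maps will be read as deposits below the ablation limit. Levels without grains will be reported as having no detected probe and will need no instrument time.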